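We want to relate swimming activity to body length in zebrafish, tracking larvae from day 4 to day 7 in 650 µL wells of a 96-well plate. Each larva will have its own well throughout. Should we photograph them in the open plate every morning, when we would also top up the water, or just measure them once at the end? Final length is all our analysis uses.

Mixing up individuals is the obvious worry, but one larva per well takes care of that.

The real difference is that daily access keeps a tiny volume exposed for days. Evaporation concentrates its contents, and each refill abruptly dilutes them. Your fish would get a daily salt swing as well as a disturbance. Behavior is reportedly weaker in such plates, possibly because of those swings, so you could lose some of the activity you hope to correlate, for photographs you don't need.

Measure at the end, and seal the plate. Larvae of this age show no evident harm, airless as it looks. On the evening of day 4, fill to rim level, dry the rims, and press optical qPCR film around each well. Set tracking thresholds with it on, and leave it until day 7. Load spares, since bubbles interfere with tracking, and exclude wells with bubbles or leaks before you peel off the film to measure.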